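Under a coverslip, a gently crushed diatom can reveal symbionts that were invisible on a filter. Counters look for Richelia's orange fluorescence, but in certain blooms it shines red like the host, and nobody knows why. What I take from this reading is that an identifying trait can vary between populations while the thing identified is still there.

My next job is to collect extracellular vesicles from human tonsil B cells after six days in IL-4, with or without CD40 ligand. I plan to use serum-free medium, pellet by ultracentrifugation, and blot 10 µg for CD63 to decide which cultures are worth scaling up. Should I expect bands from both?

I would be recognising two populations by a single trait, so one that lacked it would register as nothing. CD63 is my orange fluorescence, and a blank lane could make me drop a productive culture. The resemblance is only logical, and crushing has no equivalent here. I would need another marker.

Mouse splenic B cells give me grounds for suspicion. After seven days in IL-4 alone, their vesicles reliably show CD9, but not CD81 or CD63. Lipopolysaccharide brings strong CD81, and the two stimuli together bring strong CD63. The reason is unknown, so I can't promise either band in human cells, or assume that CD9 will win. I'll first blot all three from each condition, at 10 µg in non-reducing buffer, beside processed medium and a known positive. I'll screen with whichever is clear in both.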